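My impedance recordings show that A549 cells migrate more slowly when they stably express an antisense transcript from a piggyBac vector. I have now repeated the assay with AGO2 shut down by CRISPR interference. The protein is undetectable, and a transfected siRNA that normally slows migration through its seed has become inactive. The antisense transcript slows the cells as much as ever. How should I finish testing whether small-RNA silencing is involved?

Calling this effect RNAi-independent today could discard the true mechanism. Cells lacking Ago2 may ignore a transfected siRNA while expressed hairpins go on repressing through their seeds, possibly using other Argonautes.

Build piggyBac lines with at least two shRNAs known to slow migration through their seeds, and another with a scrambled shRNA. Give them the same selection and time in culture as the antisense line. Check RNA levels, then record migration under both AGO2 and nontargeting guides, comparing each line with its negative control under the same guide.

Your result counts against RNAi only if AGO2 depletion restores migration in the shRNA lines while the antisense line stays slow. Otherwise, state that the effect survives Ago2 depletion and leave the mechanism open. You would then deplete further Argonautes, monitor Ago4, and retest the hairpins.

Reports of this delivery difference are inconsistent across groups. Keep some siRNA wells in the run to learn whether it occurs in your A549 cells.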